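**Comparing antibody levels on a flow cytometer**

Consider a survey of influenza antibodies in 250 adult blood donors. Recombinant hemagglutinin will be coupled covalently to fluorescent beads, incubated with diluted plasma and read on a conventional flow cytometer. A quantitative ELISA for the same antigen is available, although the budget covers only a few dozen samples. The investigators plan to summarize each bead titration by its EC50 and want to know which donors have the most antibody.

Bead titration data arise when plasma antibodies bind immobilized antigen and a fluorescent secondary antibody reports the amount bound. Plotting fluorescence against log dilution gives a curve with both a height and a horizontal position. EC50 records only the position, so shrinking a curve a hundredfold leaves it unchanged.

In Luminex assays of infected adults' plasma against anti-His-captured SARS-CoV-2 spike, plateaus can differ by orders of magnitude. There, EC50 agrees weakly or not at all with an independent quantitative assay, probably because it discards height. Single-dilution signal and area under the curve (AUC) both agree well. The influenza survey differs in pathogen, coupling and instrument, so check the readouts before choosing one.

1. Select about 20 samples spanning weak to strong, and measure them by ELISA.
2. Titrate them on beads in duplicate, using eight fourfold dilutions from 1/25. Include antigen-free beads in every well and a titrated positive pool on every plate.
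3. Overlay the curves without rescaling, since normalizing each to its maximum would hide differences in height. If strong samples converge on one bead or detector ceiling, first try diluting them further.
4. Fit EC50 as a dilution factor. Calculate AUC after subtracting the empty-bead signal, using the same log-dilution range throughout. Also calculate log(antigen-bead signal / empty-bead signal) at 1/100, the second dilution.
5. Compare each readout with the ELISA by Spearman correlation. Exclude poor fits and points showing prozone suppression, where excess antibody lowers the signal.

EC50 remains appropriate if the curves share a plateau and mainly shift sideways, or if clean fits agree well with the ELISA. The signal readouts provide ranks, and twice the signal need not mean twice the antibody.

Run this pilot before committing the 250 samples, and adopt a readout that tracks the ELISA well, favoring the single dilution for economy when it does.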